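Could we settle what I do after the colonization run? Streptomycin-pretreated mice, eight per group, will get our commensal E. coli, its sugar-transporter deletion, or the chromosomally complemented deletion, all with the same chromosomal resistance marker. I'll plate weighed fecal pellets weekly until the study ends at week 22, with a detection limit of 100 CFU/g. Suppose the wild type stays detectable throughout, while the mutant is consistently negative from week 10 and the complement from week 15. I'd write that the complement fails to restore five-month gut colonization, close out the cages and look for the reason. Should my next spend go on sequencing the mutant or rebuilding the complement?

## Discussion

The proposed sentence is about bacteria living in the gut, whereas the measurement is bacteria shed in pellets. Before either purchase makes sense, a negative pellet has to mean that the strain has gone.

Marker loss is an unlikely explanation, because the marker is chromosomal and shared by all three strains. A general plating failure would also affect the wild type, and repeated weekly negatives make a single unlucky sample irrelevant. The complement's five extra weeks suggest that it supplies at least some function, so it is not obviously a failed construct.

What remains untested is whether shedding tracks residence late in this experiment. As the microbiota recovers from streptomycin, E. coli in the lumen can fall sharply, while a small population could persist in caecal or colonic mucus, or in the ileum, and shed less than 100 CFU/g. A sugar transporter could plausibly affect expansion in the lumen differently from survival at the mucosa. The wild type cannot validate the negatives, because it never falls below the detection limit. Both the mutant and the complement might therefore still be present at week 22. This is a real possibility rather than a certainty, and closing the cages without collecting tissue would destroy the means of deciding it.

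Sequencing could reveal a secondary mutation, and rebuilding could correct poor expression, but both would be chasing a failure of colonization that has not yet been shown. Pellets alone support saying that complementation prolonged detectable shedding without restoring it to the wild-type duration.

The next spend should go on neither yet. At week 22, culture the ileum, caecum and colon from all three groups, plating contents and washed tissue homogenates separately, with selective enrichment of a portion to catch low numbers. If the complement is recovered, report persistence with reduced shedding and compare tissue burdens. If it is absent while the wild type remains, the original statement is supported and sequencing becomes the sensible next step.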